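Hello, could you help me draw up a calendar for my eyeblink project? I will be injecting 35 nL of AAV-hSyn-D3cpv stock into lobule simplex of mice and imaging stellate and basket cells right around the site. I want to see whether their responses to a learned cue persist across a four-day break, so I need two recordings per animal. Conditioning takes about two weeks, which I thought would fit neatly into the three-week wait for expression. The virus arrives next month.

Implant headplates and finish conditioning before you inject. Your cells should be visible by days 3–4, but they may degenerate from about day 6, well before three weeks. Intraperitoneal mannitol (15%, 30 mL/kg), 15 minutes before the virus, postpones this to around day 12.

Use it and work back from day 10 for safety. Subtracting your four-day gap makes day 6 the latest start. Inject on day 0, allow three days' recovery, refresh training on day 4, and record on days 5 and 9. These limits are tentative, so first check when axons bead in pilot animals.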